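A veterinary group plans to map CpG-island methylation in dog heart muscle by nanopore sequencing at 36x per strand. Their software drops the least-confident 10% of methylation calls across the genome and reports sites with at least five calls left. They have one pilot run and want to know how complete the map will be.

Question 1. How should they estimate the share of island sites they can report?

Count losses directly in the pilot's islands. Divide the sites with at least five calls before filtering but fewer afterward by all island sites. Tally sites that started below five separately, and subtract both shares from one.

Question 2. Why not calculate it from mean depth?

That assumes random failures and predicts under 1% loss. Failures actually cluster at particular sites, so budget roughly 10%, a thinly supported figure that needs checking in dogs.

Question 3. Will the remaining sites be representative?

Perhaps not. Unmethylated sites appear to vanish more often, which could inflate island averages.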